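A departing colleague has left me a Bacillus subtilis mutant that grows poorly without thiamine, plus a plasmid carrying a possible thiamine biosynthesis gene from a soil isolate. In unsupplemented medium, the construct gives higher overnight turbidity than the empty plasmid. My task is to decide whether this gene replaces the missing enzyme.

I should test the empty plasmid against plasmid-free and inactive-insert cultures first. A vector can promote prophage lysis that cloning relieves, which mimics rescue. That evidence comes from one E. coli system, so Bacillus needs its own check. I'll read density every six minutes, with and without thiamine, seek early dips on linear plots, and test supernatants for plaques on a sensitive strain. Overnight readings could miss lysis followed by regrowth. I'll accept complementation only if the gene outperforms controls free of early collapse, specifically when thiamine is absent.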